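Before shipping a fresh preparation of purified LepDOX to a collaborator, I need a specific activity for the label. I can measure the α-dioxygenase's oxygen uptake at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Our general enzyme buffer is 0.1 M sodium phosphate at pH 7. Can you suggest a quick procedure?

Most people would reach for that phosphate bottle, but it would make a good preparation look poor. Purified LepDOX runs much more slowly in 0.1 M sodium phosphate than in Tris at the same pH.

Keep your other conditions and use 0.1 M Tris–HCl at pH 7, checking the final pH because Tris buffers weakly there. Divide the blank-corrected initial oxygen uptake, in µmol per minute, by the milligrams of enzyme added. Put that value on the label and send the Tris assay recipe with the tube.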